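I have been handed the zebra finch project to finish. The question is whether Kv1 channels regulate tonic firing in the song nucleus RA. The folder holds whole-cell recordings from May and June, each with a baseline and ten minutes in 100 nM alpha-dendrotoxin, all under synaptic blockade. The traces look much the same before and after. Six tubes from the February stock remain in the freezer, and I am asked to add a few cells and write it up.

Those dates come first. Dendrotoxin may weaken within weeks even when correctly prepared and frozen, and extra cells would only repeat that bias. The suggested four-week limit rests on thin evidence, so I should test our tubes.

I will run one through the same perfusion line onto rodent Purkinje cells, with inhibition unblocked, and look for increased spontaneous inhibitory currents. A response would support the finch recordings. A failure would not tell me when activity disappeared, so I would repeat with fresh, verified toxin.

I also cannot judge these traces by eye, since threshold might drop just 1.5 to 4 mV. Depolarization can conceal that by inactivating sodium channels. In new cells, I will measure the free-running rate, then inject current to restore baseline interspike voltage. I will average at least 50 peak-aligned spikes per condition, read threshold at 10 V/s, and inspect each cell.

I can write that Kv1 contributes little only if the toxin works and my confidence intervals exclude meaningful changes. Until then, my summary gives the aliquot ages and says inconclusive.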